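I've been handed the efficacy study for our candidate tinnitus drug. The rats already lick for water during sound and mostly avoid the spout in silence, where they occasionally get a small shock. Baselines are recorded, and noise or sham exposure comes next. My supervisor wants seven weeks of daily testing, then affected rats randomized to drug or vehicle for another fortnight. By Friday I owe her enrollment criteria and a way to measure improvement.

I can't measure improvement unless the enrolled rats have something to treat. My first instinct is to unplug the shocker so that I don't train the symptom away. But suppression would then erode in everyone, even shams would qualify, and a useful drug could look inert.

So I'll freeze each rat's final training settings through follow-up and dosing. That means the weakest one-second shock that breaks spout contact, on half of silent licks at most, never within the first two seconds. I'll cap it at two per preceding band and ten per session. Tinnitus-like licking can withstand that much.

I'll enroll rats whose licks per silent trial, after at least one band, consistently top the upper limit of four stable baselines during weeks five to seven. Shams must still be within their cutoffs.

Rats can remit or relearn, so improvement means a larger fall on drug than on vehicle, with sound licking intact to guard against sedation. I have little basis for assuming stability beyond seven weeks, so I'll keep running shams to the end.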